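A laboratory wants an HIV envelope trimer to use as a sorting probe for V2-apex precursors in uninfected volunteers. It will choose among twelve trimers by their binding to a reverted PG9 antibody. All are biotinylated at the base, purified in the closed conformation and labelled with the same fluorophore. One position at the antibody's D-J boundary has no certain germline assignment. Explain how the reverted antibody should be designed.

Model answer. Biotin obstructing the epitope is the obvious concern, but it is attached at the base, far from the apex.

The real difficulty is that a tool will be selected against a single example and then used on a population. If the members of that population arise by separate random events, the example carries accidents of its own, and selection can reward a fit to those accidents.

Here the example is PG9's original rearrangement, and the population is the volunteers' naive B cells. Trimming, nucleotide addition and the J segment's contribution can make their usual junction residue differ from both the mature and the D-encoded one. Retaining the mature residue may flatter a trimer, possibly because the common residue helps to push an envelope glycan aside, though the general size of this bias is unknown. The chosen probe could then miss most precursors, and the laboratory would wrongly conclude that the volunteers scarcely have any.

The antibody should therefore carry the residue most common across people. After reverting the clearly templated D and J positions, write a search pattern from the D motif through the end of HCDR3, with the spacing fixed, the end anchored and the uncertain position left open. Search deep repertoires from several unexposed donors, starting at PG9's own loop length and leaving the V-D junction unconstrained. Tally all twenty amino acids, counting each clonotype once per donor. For PG9 the winner is tyrosine, which is neither mature nor D-encoded, and that is the residue to build in.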